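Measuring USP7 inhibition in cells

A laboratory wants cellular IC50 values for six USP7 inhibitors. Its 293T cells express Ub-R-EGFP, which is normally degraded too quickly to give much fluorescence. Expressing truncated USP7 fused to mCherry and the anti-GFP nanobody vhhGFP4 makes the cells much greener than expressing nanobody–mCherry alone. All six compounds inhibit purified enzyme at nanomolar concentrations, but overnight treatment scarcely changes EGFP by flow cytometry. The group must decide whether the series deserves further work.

These data cannot yet disqualify the compounds. A tightly tethered deubiquitinase can stabilize the reporter almost fully without catalysis, so even complete inhibition may leave the cells bright. The nanobody-only control underestimates this background, and subtracting the true background leaves almost no window. The remedy is to weaken the tether.

First, introduce R35Q into vhhGFP4, keeping the order nanobody, mCherry, enzyme. Because numbering varies, locate the arginine just before the conserved framework 2 tryptophan. Expect stabilization by the nanobody alone to fall by tens of times, while active rescue roughly halves. E103Q is a fallback, but combining the two abolishes useful recruitment.

Second, transfect each candidate nanobody with active USP7, catalytically dead USP7 and no enzyme. Include untethered USP7 for comparison.

Third, correct for expression. Bin transfected cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Set an EGFP threshold from untransfected cells and interpolate M, the mCherry level needed to cross it. Relative activity is M(reference)/M(test), which is the scale for the changes described above.

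Fourth, choose the variant that best separates active from dead enzyme while retaining a strong signal. If the dead fusion stays bright, weaken binding further. If the active fusion resembles untethered enzyme, binding is too weak. Confirm that a validated inhibitor, such as FT671, lowers EGFP.

Finally, make stable pools, treat them with a dilution series for 16–24 hours, and fit EGFP relative to untreated cells to obtain each IC50. Counterscreen against a second tethered deubiquitinase to reveal nonspecific effects.

Support for this approach is limited to truncated USP7 and USP28 in 293T cells, so repeat the active-versus-dead comparison for other constructs. The reporter relies on K48-linked chains and bypasses natural substrate recognition. Even in a working assay, cellular potency may be hundreds of times weaker than biochemical potency.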